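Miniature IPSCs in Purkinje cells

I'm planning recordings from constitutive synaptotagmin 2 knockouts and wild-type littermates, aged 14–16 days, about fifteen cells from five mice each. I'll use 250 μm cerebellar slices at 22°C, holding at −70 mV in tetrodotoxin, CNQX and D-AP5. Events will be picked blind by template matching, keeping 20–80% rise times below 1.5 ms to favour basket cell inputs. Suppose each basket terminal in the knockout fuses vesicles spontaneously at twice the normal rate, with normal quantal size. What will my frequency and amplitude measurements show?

My starting point is that miniature frequency is the number of terminals multiplied by their fusion rate and the fraction of events detected. I first wonder whether the bath changes any of those. CNQX can weakly activate AMPA receptors associated with TARPs and so excite cerebellar interneurons, but tetrodotoxin removes the resulting spikes, and both genotypes get the same drug. D-AP5 removes NMDA receptor drive, while 22°C slows fusion and current decay in both groups. I see no reason for these to erase a twofold difference. I am assuming a high-chloride pipette solution, so that events are large at −70 mV.

Next I consider the counting. At rough rates of a few to ten events per second, only a few percent would begin within several milliseconds of another, so doubling the rate should cause little extra loss. The rise-time cut will admit some proximal stellate inputs. If those were unaffected and made up a fifth of the accepted control events, I would see a 1.8-fold increase, which leaves the conclusion intact.

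I also have to consider whether lifelong deletion changes the number of inhibitory terminals. Hiding the effect would require losing about half of them, and mimicking it would require doubling them. Synaptotagmin loss mainly alters release and generally leaves synapse formation intact, so I think changes that large are unlikely at two weeks. Slicing removes some terminals, but should do so equally in both genotypes. Counting perisomatic VGAT puncta would support a later claim about the rate per terminal.

I expect the knockout to show about twice the wild-type frequency of fast-rising miniature IPSCs, perhaps slightly less, with essentially unchanged mean amplitude and amplitude distribution. The planned recordings should report the supposed change faithfully.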